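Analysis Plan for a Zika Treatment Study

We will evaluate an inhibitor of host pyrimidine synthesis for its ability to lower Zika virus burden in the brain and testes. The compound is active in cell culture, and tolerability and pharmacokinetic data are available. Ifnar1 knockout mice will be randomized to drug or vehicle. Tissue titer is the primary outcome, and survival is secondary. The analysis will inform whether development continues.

Titers from Ifnar1 knockouts cannot reflect any drug effect that requires type I interferon signaling. A metabolic target does not rule out that requirement, so a simple comparison of the animal groups could yield a false negative. No decision to stop for lack of efficacy will precede steps 1 to 3, which will ideally be finished before dosing.

1. Bone marrow-derived macrophages from knockout and wild-type mice will be infected in parallel and given vehicle or noncytotoxic drug concentrations. We will quantify viral RNA and infectious virus. The assay will count only if wild-type controls replicate enough virus to expose inhibition.

2. The effect within each genotype will be log10(vehicle titer / treated titer), which allows for unequal baselines. Log titers will be modeled with genotype, treatment and their interaction, accounting for donor mouse. The interaction is the key test.

3. A null animal result will be classed as inconclusive if activity appears only in wild-type cells. It will be considered more credible if both genotypes respond and exposure was adequate. Inactivity in both will prompt examination of other cell types.

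4. Any genotype difference will be checked by receptor blockade in wild-type cells or with background-matched animals. This is necessary because the rationale derives from a single drug against another virus and remains unproven.

5. Efficacy will also be assessed in interferon-competent primary human cells. Any benefit against other viruses in immunocompetent animals will count as support for the regimen, without establishing Zika efficacy.

6. Mechanism will be examined by uridine rescue, using vehicle, drug, uridine and combination groups. The uridine-only group will reveal independent effects that could obscure reversal.

7. Survival will be compared by log-rank test, and a small difference in medians alone will not be read as harm. Demonstrated toxicity or significantly worse disease will count against the compound regardless of the cell findings.

An inconclusive outcome will be reported as unresolved in vivo and will support additional testing only.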